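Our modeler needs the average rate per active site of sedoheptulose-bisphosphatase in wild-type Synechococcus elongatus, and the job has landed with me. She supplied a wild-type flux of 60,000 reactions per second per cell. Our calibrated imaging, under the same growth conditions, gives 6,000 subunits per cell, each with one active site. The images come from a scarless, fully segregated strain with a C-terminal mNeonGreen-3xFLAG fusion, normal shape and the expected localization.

Straight division gives 10 reactions per second per site, but it pairs wild-type flux with the enzyme content of a different strain. I expect this tag to cut abundance by about half in S. elongatus, Calvin cycle enzymes included. Using that count would make each site seem to work twice as fast as it does.

I therefore need the wild-type count first. Dividing 6,000 by an assumed tagged-to-wild-type ratio, r, of 0.5 gives 12,000 sites. The rate I will send is 60,000 / 12,000, or about 5 per second.

I will flag that the halving is supported by few proteins. The rate equals 10 × r per second, so it would return to 10 if this enzyme were unaffected. I also cannot assign the uncorrected rate to the tagged strain, whose flux may differ.

If her model is sensitive to a factor of two, I will measure r by whole-cell mass spectrometry on about four matched cultures of each strain, comparing shared native peptides after normalizing to the bulk proteome.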